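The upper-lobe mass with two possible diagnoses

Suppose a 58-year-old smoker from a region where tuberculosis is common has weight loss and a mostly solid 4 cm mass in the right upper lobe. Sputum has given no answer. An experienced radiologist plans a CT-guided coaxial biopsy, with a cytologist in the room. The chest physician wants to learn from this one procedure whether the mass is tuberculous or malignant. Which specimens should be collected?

Take cores, then aspirate through the introducer, and divide the aspirate between a cell block and microbiology. Cores alone miss about one cancer in ten. A cell block alone misses about three in ten, but the two fail partly in different patients, so together they halve the cores' misses. If, as seems likely, the aspirate gathers tumor cells when cores are scant or off target, that would explain the gain. Some recovered cancers have benign-reading cores, so good tissue does not excuse omitting this step.

Agree on minimum volumes with both laboratories beforehand. After two or three cores, remove the gun and aspirate, for example with a 10 mL syringe, unless the patient is unstable. Place part in 10% formalin for the block. Keep the remainder sterile and unfixed for tuberculosis PCR and mycobacterial and fungal culture, since PCR and culture together find more tuberculosis than either alone. Request organism stains on the cores.

Diagnose cancer when either specimen is malignant. About one cancer in twenty escapes both, so keep investigating this mass if it remains unexplained.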